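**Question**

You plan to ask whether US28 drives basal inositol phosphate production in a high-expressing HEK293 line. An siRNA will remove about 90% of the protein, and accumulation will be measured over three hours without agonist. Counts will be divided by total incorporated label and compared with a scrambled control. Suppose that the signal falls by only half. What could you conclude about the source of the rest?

**Model answer**

Unequal cell numbers after transfection are the obvious concern, but dividing by incorporated label allows for them.

The difficulty is that a component's contribution is being judged from a downstream output after incomplete removal. When a process needs only a little of something, most of it can go with little visible effect. A yeast strain with defective splicing, for example, can still grow on a reporter whose protein is clearly depleted on a blot, because growth requires so little product.

Here the surviving tenth of US28 may be enough for much of the output. Crediting the remaining signal to another receptor would therefore risk understating US28's role.

US28 behaves as though it has a large receptor reserve even without ligand, probably because a little receptor nearly saturates a later step. About half the signal is expected after a tenfold reduction, so this result is compatible with US28 driving all the activity above background. To find out, measure receptor-negative cells and calculate (knockdown − background)/(control − background). Confirm with a knockout or coupling-defective receptor, which should remove any residual signal due to US28. Stronger knockdown cannot substitute, since receptor undetectable by blot can still signal strongly.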